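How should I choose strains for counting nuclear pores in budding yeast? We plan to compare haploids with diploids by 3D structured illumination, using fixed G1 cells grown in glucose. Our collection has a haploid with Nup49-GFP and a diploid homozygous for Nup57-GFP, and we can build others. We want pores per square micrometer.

Best answer: With those stocks, your reporter would change along with your ploidy. Whenever each group is seen through its own reporter, a difference in detection can pass for biology. An offset between Nup49 and Nup57, in either direction, would look like an effect of doubling the genome.

In fission yeast, different tagged nucleoporins give reproducibly different counts, sometimes even when they are equally bright members of one subcomplex. Nobody knows why, and for your species it is only a suspicion. Imaging both tags in haploids, side by side over independent replicates, should settle it.

For the ploidy question, build a homozygous Nup49-GFP diploid. Image it with the Nup49-GFP haploid in every experiment, keep the detection settings fixed, and divide each density by that experiment's haploid mean. If you also use the Nup57 diploid, give it its own haploid baseline.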